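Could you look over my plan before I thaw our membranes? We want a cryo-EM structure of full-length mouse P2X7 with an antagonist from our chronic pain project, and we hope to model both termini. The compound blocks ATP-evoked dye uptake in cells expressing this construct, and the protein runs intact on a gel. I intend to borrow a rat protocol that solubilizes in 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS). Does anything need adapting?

You can keep that recipe. Borrowing it causes trouble when the target is human P2X7, which depends more heavily on added sterol. At 8 mM CHS, the human protein can give convincing extracellular and transmembrane density with little to see on the cytoplasmic side, so it is extracted with about 17 mM instead. Yours is the mouse receptor, for which 8 mM is sufficient.

Homogenize the membranes in 50 mM Tris at pH 8.0, 150 mM NaCl and 15% glycerol. Bring them to 40 mM DDM and 8 mM CHS, mix for 90 minutes, and spin for an hour at 186,000 × g, keeping everything at 4 °C. Run the affinity column in Tris-buffered saline containing 5% glycerol, 1 mM DDM and 0.2 mM CHS. Finish with size exclusion in 20 mM HEPES at pH 7.0, 100 mM NaCl and 0.5 mM DDM. Then add your antagonist, freeze grids and process the images as you normally would.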